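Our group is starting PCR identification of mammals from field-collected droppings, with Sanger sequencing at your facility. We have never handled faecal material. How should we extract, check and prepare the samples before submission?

Use a faecal DNA kit and amplify a short mitochondrial fragment, because DNA in droppings is degraded and comes with PCR inhibitors.

1. Collect the freshest droppings with new gloves for each, and freeze them or store them in 95% ethanol or silica. Treat them as infectious, avoid raising dust, and get local safety advice for rodent, bat and carnivore material.
2. Scrape 100 to 200 mg from the outer surface, where the animal's own cells are concentrated, or use a whole small pellet. Extract away from PCR products, with a blank in every batch.
3. Amplify 150 to 300 bp of cytochrome b or 12S with published mammal primers. Use 2 µL of DNA in 25 µL, 0.4 µg/µL BSA and 35 to 40 cycles, with positive and water controls.
4. Judge samples on a 2% gel, since NanoDrop readings mostly reflect bacteria and food. Retry failures at 1:10, then with a shorter target.
5. Clean single bands enzymatically or by column, and gel-purify if there are several.
6. Submit for reads in both directions. Typical amounts are 10 µL of product at 5 to 10 ng/µL and primers separately at 3 to 5 µM, but match our submission form.

Start with about eight samples, including one of known species. Carnivore droppings can give prey sequences or mixed traces, in which case use predator-specific primers or metabarcoding.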